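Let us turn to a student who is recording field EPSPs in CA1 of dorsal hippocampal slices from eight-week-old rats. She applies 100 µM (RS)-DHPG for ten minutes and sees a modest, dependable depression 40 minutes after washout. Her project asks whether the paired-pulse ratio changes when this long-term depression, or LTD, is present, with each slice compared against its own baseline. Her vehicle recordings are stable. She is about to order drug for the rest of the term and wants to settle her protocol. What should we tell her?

Keep the ten-minute application of 100 µM, and carry on. She should measure the paired-pulse ratio during the baseline and again 40 minutes after washout, keeping the pulse interval and stimulus strength fixed, and interleave vehicle slices to catch any drift.

When would I give different advice? I would if she wanted the largest LTD these synapses can express, or wanted to compare that capacity between groups. In adult rat CA1, 100 µM gives only about half the maximum, because the EC50 is roughly 120 µM dorsally and 70 µM ventrally. On that steep part of the curve, a group difference could reflect either sensitivity or capacity. Finding the dorsal ceiling would take about 1 mM, with a check at 3 mM, particularly as those estimates rest on limited evidence.

But remember her question. She is asking whether the paired-pulse ratio changes when LTD is present. Nothing in that requires the depression to be maximal. She needs reliable LTD, she already has it, and she can order enough for the customary concentration.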